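Can a trend come entirely from where you look? Plankton surveys aboard commercial ships can register falling temperatures across decades in which the surrounding ocean warms. The explanation may be that shipping routes creep into colder waters, so later voyages describe different places.

Or label a young pig's brain through a hole in its skull. As the bone remodels and the brain tilts, outer sites slip beneath the rim, and the label seems lost. The surgeon, and perhaps the surveyor too, has a moving window that is easily mistaken for a fixed one.

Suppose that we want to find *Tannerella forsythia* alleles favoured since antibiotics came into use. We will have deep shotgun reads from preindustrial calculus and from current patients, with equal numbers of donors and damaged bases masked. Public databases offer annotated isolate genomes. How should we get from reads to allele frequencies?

Our window would be the set of reads that align, and it moves whenever the mixture of related species changes. Alleles distinguishing those species would shift together, and we would credit antibiotics with sweeps that never happened. A surgeon can reorient by blood vessels, but we need whole genomes as landmarks.

Older calculus frequently includes *Candidatus* Tannerella abscondita. This sister species maps to *T. forsythia* and lacks prtH and forsylisin, so even virulence would appear newly gained. Begin by assembling and binning each sample. Cluster the results with genomes from across the genus at 95% average nucleotide identity, and verify the clades. Then select references, map competitively, and calculate allele frequencies within each species.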